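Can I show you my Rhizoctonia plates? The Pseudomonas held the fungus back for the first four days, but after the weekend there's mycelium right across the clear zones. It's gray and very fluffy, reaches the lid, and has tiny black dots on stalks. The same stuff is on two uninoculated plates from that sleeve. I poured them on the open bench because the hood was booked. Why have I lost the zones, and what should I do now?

Your plates are almost certainly contaminated with Rhizopus or a close relative such as Mucor. Gray fluff that reaches the lid with black dots on stalks is typical, and the dots are sporangia, which Rhizoctonia never makes. Its presence on uninoculated plates points to the open-bench pour, or less probably to the sleeve or medium. These molds can cross a plate in a weekend, so the overgrowth doesn't show that your Pseudomonas failed.

I'd repeat the assay this way:

1. Photograph the plates with the lids on, then bag and autoclave them unopened with the rest of that batch, because the spores spread easily. Keep any day four measurements as preliminary results.
2. Clean the bench and incubator with freshly diluted 10% household bleach for ten minutes, rinse metal surfaces, and finish with 70% ethanol.
3. Pour fresh medium in the hood using a new sleeve. If the hood is booked, wait for a slot or pour beside a flame away from drafts. Incubate three plates at 25°C for two to three days before using the batch.
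4. Restart both organisms from stocks that never touched the suspect plates. The Rhizoctonia should be cream to brown, with septate hyphae branching at near right angles, whereas Rhizopus has broad hyphae with few or no septa.
5. Set up at least four dual cultures at your previous spacing, plus Rhizoctonia-only and uninoculated controls. Start on a Monday, mark the fungal edge daily, and measure when the control reaches the rim, usually in three to four days. Keep them another week to see whether the zones last.

If the mold returns on unopened blanks, check the autoclave run, dishes and hood. If it appears only on inoculated plates, suspect your stocks or tools. Should Rhizoctonia itself creep across on clean plates, the inhibition is temporary, and streaking the Pseudomonas 48 hours earlier or using it against a smaller plug may help it hold.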